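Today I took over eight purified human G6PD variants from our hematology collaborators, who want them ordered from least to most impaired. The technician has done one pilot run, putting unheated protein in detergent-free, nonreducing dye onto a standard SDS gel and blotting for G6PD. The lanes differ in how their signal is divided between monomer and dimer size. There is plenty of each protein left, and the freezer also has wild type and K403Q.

My first instinct is to put the dimer-rich lanes at the healthy end, since a lone subunit is inactive. But this is partially native PAGE, where good enzyme falls to about 70% monomer. Losing structural NADP+ binding yields a misshapen dimer with a blocked substrate pocket that cannot make tetramers. It resists separation and travels slowly, so my instinct could turn the list upside down. Too much slow dimer is the warning sign.

I'll start by giving every protein the same incubation, because buffer and ligands alter assembly: 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl, for 30 minutes at 23 °C. Wild type and K403Q, my defective control, go on each gel, loaded as in the pilot.

The run has to be long enough to spread out the area around 116 kDa, where three bands may sit. One big box would blend abnormal dimer with normal, so top, middle, bottom and monomer each get their own. I'll subtract background and express each as a fraction of those four added together.

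With at least three independent runs, I can test each fraction against wild type using one-way ANOVA with Dunnett's test. Variants with a raised top band and lowered monomer go at the impaired end, with more top band ranked worse. That internal order stays in pencil, as evidence for a graded relationship is thin. Lanes resembling wild type share a rank until specific activity and thermostability separate them, since milder deficiencies usually look ordinary here.

Not every lab gets the same outcome, so I need my own checks. The migration difference should disappear on fully denaturing SDS-PAGE. I'll also assay flagged proteins and look for missing tetramer by size exclusion, because gel percentages do not describe the solution. My report will say that structural distortion is only inferred from the slow band.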